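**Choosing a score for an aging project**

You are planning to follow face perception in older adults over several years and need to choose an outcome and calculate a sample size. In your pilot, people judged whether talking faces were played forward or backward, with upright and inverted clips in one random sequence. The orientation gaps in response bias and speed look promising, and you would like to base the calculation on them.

**Likely problem.** Those gaps may come from the sequence. When orientations are mixed, people may associate upright with "forward", and switching may slow inverted trials more. You could spend years tracking a switching cost under the name of face perception.

**Fix.** Repeat the pilot before calculating anything from those gaps.

1. Hold orientation fixed within each block, change it at a break, and split participants evenly between the two orders.
2. Keep clips identical across orientations, balance and shuffle direction, and take answers after playback.
3. Obtain each person's log response times, d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2 per orientation. H and F are the "forward" rates for forward and backward clips, and z is the inverse cumulative normal.
4. Check for order effects, then plan from the blocked estimates and their variability.

**If you cannot rerun.** Prefer the d′ difference, which tends to hold under both arrangements.

**Confirming the cause.** Support for this diagnosis is thin, and small gaps may be real. Randomize participants between arrangements with matched trial counts and test the arrangement-by-orientation interaction.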